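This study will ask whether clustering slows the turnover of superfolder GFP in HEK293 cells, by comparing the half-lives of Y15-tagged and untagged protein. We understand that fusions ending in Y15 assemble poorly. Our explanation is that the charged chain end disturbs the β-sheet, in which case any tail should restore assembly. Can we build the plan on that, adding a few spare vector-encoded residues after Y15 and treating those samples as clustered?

The plan will not rest on that explanation, because the cause of the weak assembly is unknown. A following HA epitope restores clustering, but HA's own sequence may matter. If an arbitrary tail failed, equal half-lives could be misread as showing that clustering has no effect.

The test construct will therefore be full-length Y15, a short glycine linker, GFP and HA, in that order. Untagged GFP and a fusion with a central proline substitution in Y15 will be the references.

Before fitting decay curves, we will subtract untransfected-cell background from the parallel (I∥) and perpendicular (I⊥) channels and compute anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. We expect assembly to roughly halve r. Cultures with lowered r will count as clustered even when their images look diffuse, and co-precipitation of two differently labeled fusions will provide confirmation. Diffuse cultures with unchanged r will have their construct, expression and protein integrity checked.

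We will drop the vector-encoded tail and measure turnover with the N-terminal fusion.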